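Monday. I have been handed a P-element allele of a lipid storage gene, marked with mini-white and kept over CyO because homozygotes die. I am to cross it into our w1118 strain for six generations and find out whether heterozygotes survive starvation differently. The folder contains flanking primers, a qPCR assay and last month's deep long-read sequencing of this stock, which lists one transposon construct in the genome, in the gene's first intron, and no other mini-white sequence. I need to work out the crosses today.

The amount of pigment that mini-white produces depends on where it sits and how many copies a fly has. Eye colour therefore tracks my allele only if nothing else supplies the marker.

When would that fail? A balanced chromosome can hide a second insertion, which recombines away once the chromosome passes through females without the balancer. The intended allele may then be the paler one, and both may be homozygous lethal. With such a stock I would have to found a line from every shade and choose by junction PCR.

But this very stock was sequenced last month, and it has one construct, in the right gene. There is no second marker to separate. One line, selected by pigment, will do.

My plan is as follows.

1. I will cross stock males to w1118 virgins and collect pigmented, straight-winged virgin daughters.
2. I will mate these to w1118 males. The carriers must be female, because males do not recombine and I want to replace the background along the marked chromosome too.
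3. I will repeat this with pigmented virgins through generation six, keeping the previous vials as a backup.
4. From the last cross I will collect pigmented heterozygotes and white-eyed siblings, matched for age and sex.
5. I will measure target mRNA in independent biological replicates and calculate the expression ratio as 2^(−ΔΔCt). I should not insist on a halving, since an insertion may leave some expression. A drop of a quarter is only about 0.4 cycles, so I will begin with six replicates per genotype.
6. I will put both groups on agar without food, record deaths at fixed intervals and compare their survival across replicate vials.

I can start collecting w1118 virgins tomorrow.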